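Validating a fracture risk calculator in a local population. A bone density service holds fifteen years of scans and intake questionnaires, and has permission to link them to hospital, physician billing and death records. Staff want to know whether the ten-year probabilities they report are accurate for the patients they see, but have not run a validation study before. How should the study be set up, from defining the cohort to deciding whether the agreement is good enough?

Run a retrospective cohort study, with the protocol fixed beforehand.

- Include each resident's first scan at ages 40 to 90, ideally with ten years of potential follow-up, and calculate risk from baseline information only.
- Identify hip, clinical spine, forearm and humerus fractures using validated code definitions, checking a sample against charts. Aim for at least 200 events per outcome.
- Estimate cumulative incidence with death as a competing risk, censoring emigration. Kaplan-Meier overstates risk.
- Plot observed against predicted risk by decile, and report their ratio, calibration slope and C statistic with confidence intervals. Repeat by age, sex, prior fracture and treatment, linking pharmacy records if possible. Separate out clinical vertebral and multiple prior fractures, where a yes/no input like Canadian FRAX's can understate risk.

A reasonable target is a ratio of 0.8 to 1.2, tighter near treatment thresholds. If predictions miss consistently, recalibrate in a random two-thirds and confirm in the rest. Report using TRIPOD.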